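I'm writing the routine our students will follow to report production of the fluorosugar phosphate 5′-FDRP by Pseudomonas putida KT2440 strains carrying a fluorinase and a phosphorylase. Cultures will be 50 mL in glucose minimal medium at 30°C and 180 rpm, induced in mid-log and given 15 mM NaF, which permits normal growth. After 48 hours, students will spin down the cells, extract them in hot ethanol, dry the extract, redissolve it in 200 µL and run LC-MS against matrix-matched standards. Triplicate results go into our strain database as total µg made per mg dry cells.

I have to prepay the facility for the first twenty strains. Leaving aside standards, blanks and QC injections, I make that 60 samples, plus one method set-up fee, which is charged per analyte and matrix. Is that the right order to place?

Twenty strains in triplicate make 60 samples, provided the pellet holds essentially all the product. Hot ethanol should release a small sugar phosphate and inactivate enzymes that degrade it, while matrix-matched standards address ion suppression. Fluoride inhibits enolase and some phosphatases as well as supplying the fluorinase, but normal growth argues against serious poisoning, and phosphatase inhibition would tend to preserve the product. The intermediate 5′-FDA needs no separate fee, since only 5′-FDRP is being reported.

The spin, however, also discards the medium in which the cells have spent 48 hours. A charged sugar phosphate crosses membranes poorly, which would support using pellets for a brief experiment. These cultures will probably spend a day or more in stationary phase, with time for leakage, transport or some lysis. Uncharged 5′-FDA may also escape, and any released phosphorylase could convert it outside, using the phosphate that typically buffers minimal medium.

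Even a low outside concentration would matter. Assuming typical values of 1.5 g dry cells per litre and 2 µL of cell water per mg, a flask contains 75 mg of cells enclosing 0.15 mL. The 50 mL of medium would hold as much product as the pellet at only 0.3% of the internal concentration. That does not show that release occurs, but pellet measurements cannot exclude it, and differences in release could misrank the strains in a database that claims total production.

Extracting whole culture would keep the count at 60, but drying it into 200 µL would concentrate the medium salts and jeopardize the LC-MS measurement. Spent medium is better treated as its own matrix.

The proposed order clearly supports only a cell-associated figure, although the share it would miss is unknown. The order to place is 120 samples and two set-up fees, covering 60 pellet extracts and their 60 supernatants, with both amounts scaled to the whole culture and summed before dividing by dry mass.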